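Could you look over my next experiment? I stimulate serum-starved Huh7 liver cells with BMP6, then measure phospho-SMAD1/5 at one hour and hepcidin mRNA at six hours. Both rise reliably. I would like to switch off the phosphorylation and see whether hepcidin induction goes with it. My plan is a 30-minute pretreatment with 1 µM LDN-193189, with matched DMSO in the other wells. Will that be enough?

How completely LDN-193189 removes a phospho-SMAD1/5 signal depends on which ligand produced it. After TGF-β, a portion remains, perhaps made by TGFBR1, and eliminating it requires adding 0.125–0.25 µM SB-431542. You are stimulating with BMP6, so that complication does not apply and your plan can go ahead. Run wells with and without BMP6, each with and without LDN-193189. Verify that the drug holds the one-hour band at or below baseline, then compare normalized hepcidin induction at six hours.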